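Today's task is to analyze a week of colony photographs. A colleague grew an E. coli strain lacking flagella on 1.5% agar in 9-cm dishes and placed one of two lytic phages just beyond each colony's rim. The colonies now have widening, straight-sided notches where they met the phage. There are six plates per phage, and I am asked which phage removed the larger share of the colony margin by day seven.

I should measure the notches on the existing plates and compare the two groups directly. For each colony, I will fit a circle to the unaffected rim, measure the angle that the missing margin subtends at its center, and divide by 360°. Each plate counts as one replicate. I will check that doses and spotting distances were comparable, then report the difference in mean fraction with a confidence interval.

Is there any reason to distrust the shape? On swim plates there would be. There, killing leaves attractant unused, and chemotactic cells on either side steer toward it, so a widening sector can close at distances beyond a small dish. That calls for large plates and longer imaging.

These cells have no flagella, however, and they sit on hard agar. Their margin advances through growth and pushing, so leftover attractant cannot steer it. The day-seven margin is also fully visible in the photographs. I have no need for a larger plate or a chemotaxis model, and the ordinary comparison answers the question.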